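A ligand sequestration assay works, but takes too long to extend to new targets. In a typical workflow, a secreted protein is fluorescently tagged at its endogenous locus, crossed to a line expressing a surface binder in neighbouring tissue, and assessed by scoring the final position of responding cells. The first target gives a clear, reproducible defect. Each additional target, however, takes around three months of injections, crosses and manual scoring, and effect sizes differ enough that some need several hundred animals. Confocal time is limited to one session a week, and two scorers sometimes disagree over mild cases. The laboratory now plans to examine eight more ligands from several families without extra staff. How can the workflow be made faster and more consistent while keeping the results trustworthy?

The biggest saving is to run the eight ligands as a staged batch, with shared reagents and a cheap first screen, reserving full analysis for the promising ones.

1. Triage with existing mutants or RNAi. If losing a ligand doesn't move the responding cells, trapping it is unlikely to, so defer it or choose another readout. The loss-of-function effect also indicates how many animals you'll need, allowing for a trap's usually weaker effect.
2. Standardise the genetics. Look for existing tagged alleles, then make the rest in two overlapping batches with one tag that the binder recognises. Inject into a strain already carrying the cell marker and, where practical, the binder, outcrossing to recover controls. Choose tag sites by family to avoid signal peptides and cleaved prodomains.
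3. Move routine scoring off the confocal. Final cell position usually needs only a widefield microscope and a bright nuclear marker. Save the weekly session for confirming each ligand's capture before scoring it, because a nanobody that traps one ligand can miss another despite a compatible tag. Where capture fails, consider expressing the ligand's own receptor isoform in the neighbouring tissue. This may not suit every family, so recheck capture and look for effects on that tissue.
4. Replace categories with a measurement. Record position as a fraction of the distance between two landmarks, using blinded images and a simple Fiji macro. This removes most arguments over mild cases and usually needs fewer animals. Have both scorers measure the same 10% to check agreement.
5. Fix the stopping rules beforehand. Screen about 30 to 50 animals per genotype, then confirm candidates in fresh animals across three independent batches, sized for the smallest effect worth pursuing. Drop a target only when its confidence interval excludes that effect.
6. Keep the essential controls. Include tag-only and binder-only animals, with the first target as a positive control in each batch. Call a negative inconclusive unless capture and depletion were demonstrated for that ligand.

Test the new scoring on the first target while the injections proceed, including a weakened condition to check sensitivity to mild defects.

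If knock-ins remain the bottleneck, outsource them if funds allow. Tagged transgenes in null backgrounds are a reasonable alternative for difficult loci, but overexpression can saturate the binder, so confirm important results at the endogenous locus.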